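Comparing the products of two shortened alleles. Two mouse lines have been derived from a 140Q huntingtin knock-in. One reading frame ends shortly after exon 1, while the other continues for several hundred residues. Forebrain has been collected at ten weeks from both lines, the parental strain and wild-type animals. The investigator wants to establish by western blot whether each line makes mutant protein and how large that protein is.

The most consequential decision is the primary antibody. Although 1C2 targets expanded polyglutamine, it can miss short huntingtin expressed from the native locus. Use mEM48, initially at 1:50, to detect the soluble fragment together with its aggregates.

Prepare whole lysates by sonication in RIPA containing protease inhibitors, and resolve them on a 4-12% Tris-glycine gradient. Keep the stacking region, which traps aggregates. Blot onto nitrocellulose, because exon 1 huntingtin can disappear from PVDF.

Both lines may give the same band close to 50 kDa, with no trace of the longer predicted product. Only sequencing establishes where each allele ends. Apparent size also depends on the gel, rising to about 100 kDa on Tris-acetate, so include an exon 1 transgenic reference of similar repeat length. The parental strain should additionally show full-length protein and larger fragments. Wild type must lack the small band, since mouse IgG heavy chain also migrates at 50 kDa.

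Support for these choices is limited and not uniform across laboratories. Check them by comparing antibodies and membranes on replicate lanes.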